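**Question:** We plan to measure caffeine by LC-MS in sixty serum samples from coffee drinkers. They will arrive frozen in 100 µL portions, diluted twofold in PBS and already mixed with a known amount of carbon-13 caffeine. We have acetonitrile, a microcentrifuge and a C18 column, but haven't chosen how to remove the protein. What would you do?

**Best answer:** Most people would worry about ion suppression, but your labelled caffeine elutes with the analyte and corrects for it.

You will also be discarding a precipitate, which biases an assay if it carries off target unaccounted for. That happens when small serum proteins are the targets. With water and 60% acetonitrile they stay dissolved, whereas PBS makes them drop out alongside albumin and read low.

Your small proteins may well drop out too, but you aren't measuring them. Caffeine is a small molecule that stays soluble in aqueous acetonitrile, and any trapped in the pellet takes the same proportion of its standard along, leaving the ratio unchanged.

Use an ordinary protein crash on the samples as supplied. Add 300 µL of acetonitrile to each, vortex, and spin at about 12,000 × g for ten minutes. Dilute the supernatant in your starting mobile phase, inject, and read the peak ratios against your calibration curve.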